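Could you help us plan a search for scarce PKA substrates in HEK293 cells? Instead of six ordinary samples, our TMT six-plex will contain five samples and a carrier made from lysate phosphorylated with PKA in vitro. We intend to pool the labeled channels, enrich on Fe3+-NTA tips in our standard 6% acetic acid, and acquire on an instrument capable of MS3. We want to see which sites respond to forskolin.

Phosphopeptides bearing TMT are retained less readily by Fe3+-NTA under conditions developed for unlabeled digests. Your carrier bears it too, so it would be lost alongside the rare sites it should boost.

1. Above all, replace the 6% acetic acid with 0.5% in water alone, at approximately pH 3, for conditioning the tip and applying the pool.
2. Treat the carrier with PKA before trypsin, which destroys its basic motifs. Begin with 25 µg per channel.
3. Once the pool is bound, wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by the dilute acetic acid. Elute in 200 mM ammonium dihydrogen phosphate, then desalt.
4. Rehearse with both loading buffers, since 0.5% is not a proven optimum. Spike TMT-labeled phosphopeptide standards into matched aliquots either before or after enrichment. The before-to-after signal ratio gives recovery, which ratios among your pooled channels cannot show.
5. Quantify by MS3, discarding peptides whose sample reporters sit at noise or whose carrier is at least 100 times the sample signal.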